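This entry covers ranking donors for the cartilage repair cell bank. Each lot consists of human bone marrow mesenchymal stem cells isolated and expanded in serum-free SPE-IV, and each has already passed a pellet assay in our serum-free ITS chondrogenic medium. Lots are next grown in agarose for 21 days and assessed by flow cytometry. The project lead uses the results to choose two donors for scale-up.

A hasty ranking could reject good donors, because unmodified pellet medium can let their cells die in agarose.

1. Include 5% SPE-IV throughout induction, since it protects survival and permits differentiation.
2. Near day 10, compare live/dead staining of each lot's undigested gels with and without it, because this dose is only provisionally supported. Pellets and chondrocytes survive either way and cannot reveal the problem.
3. Once survival is confirmed, rank supplemented lots by procollagen IIB positivity among live cells, so that death is not mistaken for poor conversion.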